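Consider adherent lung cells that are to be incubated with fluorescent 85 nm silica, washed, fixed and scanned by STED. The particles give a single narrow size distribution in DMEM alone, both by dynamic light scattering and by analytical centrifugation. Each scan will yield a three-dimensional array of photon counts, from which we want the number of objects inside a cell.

Each particle contributes a blurred spot, so the ideal signal is I(x) = P Σ b h(x − xᵢ), where P is excitation power, b is particle brightness, h is the point spread function and xᵢ are the particle positions.

Counting requires that single particles exceed background, that the brightest region stays below detector saturation, and that minima separate neighbours. If k particles share a focal volume, their signal is roughly kPb, against Pb for one. Lowering P leaves the ratio k unchanged, so for large k, avoiding saturation buries single particles. Dense packing also erases the minima that watershed needs, at any power.

The positions must therefore be controlled during exposure. Suspension measurements do not establish them, because without serum, well-dispersed silica can still form micrometre-sized agglomerates on membranes. Serum suppresses these, probably through protein adsorption.

It follows that we should dilute particles freshly into medium with 10% serum, near 50 µg/mL, and inspect exposed cells first. We lower the dose if large clumps remain, and otherwise segment and report internalised objects under serum-containing conditions.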